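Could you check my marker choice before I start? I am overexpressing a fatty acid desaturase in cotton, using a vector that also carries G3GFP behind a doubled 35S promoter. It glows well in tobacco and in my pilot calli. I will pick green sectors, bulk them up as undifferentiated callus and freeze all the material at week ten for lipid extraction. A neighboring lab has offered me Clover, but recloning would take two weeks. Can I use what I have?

Yes, keep G3GFP. The variant matters when cotton passes through somatic embryogenesis, where G3GFP turns pale while Clover and sfGFP stay bright under the same promoter. Your cultures end as undifferentiated callus, where G3GFP is strong, so your pilot already covers the tissue you will score. Recloning would gain you nothing here.

Pick green sectors from several independent events, using nonfluorescent control callus to judge background. Confirm desaturase expression, grow marker-only controls alongside, and harvest everything at week ten as planned.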